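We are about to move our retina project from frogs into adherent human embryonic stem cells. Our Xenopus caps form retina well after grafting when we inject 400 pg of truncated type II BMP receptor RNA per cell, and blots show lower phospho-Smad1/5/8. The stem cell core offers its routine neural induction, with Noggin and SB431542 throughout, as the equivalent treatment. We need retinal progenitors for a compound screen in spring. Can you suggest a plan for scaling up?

Pilot the human cultures with and without SB431542 before scaling anything. Sustained SB431542 plus Noggin can repress eye-field genes in these cells and favor other forebrain markers. Even four initial days of SB431542 can hurt.

Run neither inhibitor, each alone, both continuously, and Noggin with SB431542 for only the first four days. Measure phospho-Smad1/5/8, phospho-Smad2 and eye-field transcripts, then choose by actual retina formation. The warning rests on transcripts from one line in defined medium with a Wnt inhibitor, and other labs' experience is mixed, so your line needs its own test.

Also establish what you are transferring. In frog caps, the receptor can strongly inhibit Activin/Nodal–Smad2 while only partly blocking BMP, and dual blockade promotes retina there. Your single blot cannot reveal that.

Titrate down from 400 pg and measure both phospho-Smads at stage 15, dividing each phospho/loading ratio by its control value. A dose counts as BMP-selective only while phospho-Smad2 stays within control variation. If no effective dose does, describe the frog result as dual inhibition.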